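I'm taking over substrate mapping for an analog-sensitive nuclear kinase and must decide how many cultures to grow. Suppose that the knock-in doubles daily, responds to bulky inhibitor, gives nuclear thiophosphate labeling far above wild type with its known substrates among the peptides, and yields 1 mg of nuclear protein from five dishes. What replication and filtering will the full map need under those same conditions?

Relying on native enzyme levels to generate label makes me hesitate, since an inhibitor response says nothing about product yield. CDK12 knock-ins can lose even a known substrate this way, possibly from scant kinase or previously filled sites, and then need extra kinase.

That problem, however, consists of weak labeling. This line gives a strong specific signal and returns the expected substrates in the very assay I'll use, so it can serve as it is.

I'll grow two independent sets of five dishes, plus material for wild-type nuclei with analog and knock-in nuclei with ordinary ATP. I'll keep sites found in both experimental replicates and discard any seen in either control.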